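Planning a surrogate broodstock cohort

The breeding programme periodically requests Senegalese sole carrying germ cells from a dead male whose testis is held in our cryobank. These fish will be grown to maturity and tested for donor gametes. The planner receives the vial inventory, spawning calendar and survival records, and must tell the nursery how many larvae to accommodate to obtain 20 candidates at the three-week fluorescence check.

1. Schedule injection for when metamorphosis begins, near 5.2 mm and 10 days after hatching at 22 °C. The forecast depends on this, because younger larvae, despite their immature immunity, may yield under half as many carriers, as may older ones.
2. Confirm the stage daily, since temperature shifts it. The optimum is approximate, so check adjacent days when practical.
3. Calculate larvae injected = candidates / (survival × 0.27). Assuming 80% survival, 20 candidates require 93 larvae.
4. Add a margin, because carriers may die or never produce donor gametes.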